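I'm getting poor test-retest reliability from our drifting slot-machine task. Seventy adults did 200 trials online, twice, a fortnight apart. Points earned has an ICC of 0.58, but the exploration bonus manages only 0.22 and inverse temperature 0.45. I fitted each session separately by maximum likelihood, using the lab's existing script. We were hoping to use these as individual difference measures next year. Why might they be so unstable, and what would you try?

The likeliest cause is estimation noise. Two hundred trials constrain an exploration bonus weakly, it trades off against inverse temperature, and separate maximum likelihood fits let poorly constrained estimates fly to extremes. The 0.58 for points suggests there is some stable signal.

Check with parameter recovery first. Simulate 70 people twice with identical parameters across sessions, run the lab script and calculate the ICCs. That gives roughly your ceiling with this task and method. Also look for estimates stuck at bounds, and make sure the script uses multiple starts.

Then fit both sessions jointly in a hierarchical model, in Stan or PyMC, with inverse temperature on a log scale and the between-session correlation estimated directly. This often helps considerably, though that correlation will be higher than the reliability of a single session's score. Add a perseveration term if it is missing, because repeating choices masks uncertainty seeking. People also repeat choices from several trials back, which a previous-choice bonus misses, so try a decaying trace of all past choices with its weight and update rate estimated. It may fit better without improving reliability, so recheck recovery and the ICCs.

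If recovery is good, look at the sessions themselves. Screen for very fast or chance-level responding, check whether reward schedules differed, and compare consistency with absolute agreement ICCs to reveal practice effects.

If the exploration bonus's ICC stays below about 0.6 to 0.7, simulate 400 trials or two averaged sessions before committing to next year's design. Switch rate is a simple fallback, and the Horizon Task is worth piloting if directed exploration is essential.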